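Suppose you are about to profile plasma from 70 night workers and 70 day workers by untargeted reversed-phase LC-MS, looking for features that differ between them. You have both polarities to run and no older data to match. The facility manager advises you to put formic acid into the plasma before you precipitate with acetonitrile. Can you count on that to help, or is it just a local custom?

You can count on it. Compared with acetonitrile alone, it raises average plasma signal in both polarities and makes replicates agree better, chiefly in positive mode. The concentration you want is 1% by volume, and going up to 5% buys nothing more. Remember the order, because acid added to a finished extract will not lift the signal. So mix 5.6 µL of 10% aqueous formic acid into 50 µL of plasma, then add four volumes of cold acetonitrile. Do that for every sample, blank and pooled control, with equal time in acid.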